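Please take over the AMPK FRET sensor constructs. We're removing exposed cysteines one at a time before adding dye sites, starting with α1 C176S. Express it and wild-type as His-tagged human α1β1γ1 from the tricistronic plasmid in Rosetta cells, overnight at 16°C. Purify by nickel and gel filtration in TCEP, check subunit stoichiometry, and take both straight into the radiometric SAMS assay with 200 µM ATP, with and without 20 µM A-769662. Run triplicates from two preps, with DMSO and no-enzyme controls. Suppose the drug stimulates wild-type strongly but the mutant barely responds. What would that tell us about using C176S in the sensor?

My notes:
Cys176 sits in the activation loop, two residues after the threonine usually called Thr172, so a real effect of the substitution is plausible. It is not part of the drug pocket between the kinase N-lobe and the β1 carbohydrate-binding module, which makes simple loss of a binding contact unlikely.

Poor assembly should show up in gel filtration and the stoichiometry check. Oxidation during purification should be limited by TCEP, and two preps guard against a bad batch. ATP at 200 µM is routine and the same for both proteins. None of those bothers me much.

The phosphorylation state does. Rosetta has no upstream AMPK kinase, and we go straight from the column to the assay, so the activation loop will be essentially unphosphorylated. A-769662 can strongly stimulate that form, but the response depends on phosphorylated β1 Ser108, which the complex puts on itself during expression. Each construct therefore arrives with whatever Ser108 phosphate its own weak basal activity has accumulated overnight. If C176S slows that reaction, it could emerge with little phosphate and barely respond, despite having an intact drug site. The substitution might also destabilise the unphosphorylated loop in a way that disappears once the threonine is phosphorylated. Both preps would reproduce either effect faithfully.

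So the proposed result would tell me that C176S changes the behaviour of unactivated bacterial enzyme. It would not establish that the mutant is unusable in an activated sensor, and I would not reject it on that basis. I am confident about the ambiguity, though I cannot predict whether the mutant will recover.

I will treat part of each prep with CaMKK2 and MgATP, remove the kinase, and assay it alongside untreated material. I will also blot for activation-loop and Ser108 phosphorylation to confirm that the treated proteins match. Wild-type stimulation should shrink to a few-fold after activation, so that becomes my benchmark. If C176S then matches its activity and drug response, it stays in the sensor.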